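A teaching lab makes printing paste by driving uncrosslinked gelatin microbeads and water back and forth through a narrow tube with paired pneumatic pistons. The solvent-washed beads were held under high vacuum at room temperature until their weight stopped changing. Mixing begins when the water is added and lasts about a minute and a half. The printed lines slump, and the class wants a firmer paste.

**Most people would first add more piston cycles. What does that overlook?**

Extra cycles do stiffen the paste, but they leave the likely cause in place. High vacuum makes gelatin beads slow to take up water, even without heating. Since only hydrated surfaces bond under shear, the early cycles probably achieve little.

**How can the class test this and save its powder?**

Students should mix three portions immediately and three after 60 minutes in water, keeping concentration, cycles, trapped air and bead size equal. If the rested portions have a higher storage modulus, hydration was limiting. The hour's rest should be standard for vacuum-dried stock.

**How should they prepare powder that needs no wait?**

They should air-dry a thin, ventilated layer for 24 hours at 25 °C, atmospheric pressure and about 25% relative humidity, confirm stable mass, and seal it without using vacuum. A 20 µL water drop should sink in within about a second. That check matters because the effect is documented for only one gelatin.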